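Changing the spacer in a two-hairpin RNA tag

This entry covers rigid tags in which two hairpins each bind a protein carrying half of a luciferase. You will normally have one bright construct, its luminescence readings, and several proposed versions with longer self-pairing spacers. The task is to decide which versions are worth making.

Brightness follows helical orientation, and a self-pairing spacer needs two nucleotides per helical step.

1. Halve the added nucleotides, confirm the pair count by folding, and multiply by 33 degrees. Skipping the halving doubles the angle.
2. Favor full turns, roughly 18 to 22 added nucleotides, because distance alone only weakens signal.
3. Avoid half turns, roughly 8 to 12, which can extinguish it despite flexible protein linkers.
4. Verify the dip and recovery across at least 20 added nucleotides, because the evidence comes from one scaffold family.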